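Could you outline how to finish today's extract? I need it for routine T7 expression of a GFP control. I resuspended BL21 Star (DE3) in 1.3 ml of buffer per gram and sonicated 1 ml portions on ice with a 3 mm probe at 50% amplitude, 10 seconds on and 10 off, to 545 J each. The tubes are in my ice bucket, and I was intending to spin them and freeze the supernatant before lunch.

Go ahead and clarify the lysate, then freeze it directly. The thing that would change this advice is excessive sonication. At around 1,070 J/ml with your setup, BL21 Star extract loses activity, and a run-off incubation of one hour at 37°C, followed by another spin, helps recover it. Your 545 J in 1 ml is right by the optimum of about 540 J/ml, where this strain does well in T7 reactions without that step.

1. Leave the lysate on ice while you cool the centrifuge to 4°C. Label and chill your storage tubes so that the finished extract does not have to wait.

2. Add DTT to a final concentration of 3 mM. That is 3 µl of a 1 M stock per milliliter of lysate. Mix gently.

3. Centrifuge the tubes at 12,000 × g for 10 minutes at 4°C.

4. Draw off the supernatants without disturbing the pellets. Combine them in one cold tube and mix gently, so that every aliquot will be the same.

5. Dispense volumes suited to a single experiment, flash-freeze them in liquid nitrogen, and store them at −80°C.

6. Record the strain, harvest stage, buffer ratio, probe settings, portion volume, and delivered energy with the batch. These details will let you reproduce the same lysis next time.

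7. When you first use the batch, thaw an aliquot on ice and run your GFP plasmid in triplicate at 30°C for 20 hours, alongside a reaction without DNA. Subtract that background and keep the soluble GFP yield as the reference value for this extract.

The preparation needs only the one spin, so your plan to have it frozen before lunch is sound.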